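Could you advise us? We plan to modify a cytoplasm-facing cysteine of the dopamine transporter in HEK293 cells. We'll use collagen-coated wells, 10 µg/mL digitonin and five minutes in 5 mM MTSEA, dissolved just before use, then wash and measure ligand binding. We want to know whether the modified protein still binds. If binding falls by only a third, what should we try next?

Most people would blame hydrolysed reagent, but yours will be fresh. I'd look instead at the route, since you add a chemical on one side of a barrier and need it on the other. Whatever it fails to reach behaves as though unaffected. Sputum RNA keeps bacterial DNA through a DNA-removal column, probably because tough bacteria never break open and their DNA escapes the treatment.

Your barrier is the plasma membrane, and I suspect that untouched transporters could pass for modified ones that still bind. Even millimolar MTSEA, though nominally permeant, can give partial inhibition simply because permeabilization is insufficient. That happens with the serotonin transporter in HeLa cells, but your cells need their own test.

So next vary digitonin from zero to beyond 25 µg/mL, with 1 µM to 5 mM MTSEA at each dose. Normalize to reagent-free wells given the same detergent, and confirm that specific membrane binding survives. Adopt the lowest dose giving maximal inhibition, and consider a real partial effect only if neither more detergent nor more reagent deepens it.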